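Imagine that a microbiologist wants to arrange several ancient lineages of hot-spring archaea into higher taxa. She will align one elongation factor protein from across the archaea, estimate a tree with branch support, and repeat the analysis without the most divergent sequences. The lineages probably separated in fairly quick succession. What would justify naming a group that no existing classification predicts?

Start with how the alignment arises. Expected change along a branch equals rate multiplied by time. A brief shared history leaves few substitutions marking kinship, and the long period afterwards can overwrite them.

Two sequences may then match because both kept an ancestral residue, or because they share a derived one through descent, transfer or convergence. Support values measure how firmly the alignment favours a grouping under the model, without identifying the source of the matches. Removing divergent sequences does not identify it either.

In eukaryotic RPB1 trees, slow sequences can indeed form unexpected, strongly supported clades that survive such pruning. Which source of matches is responsible remains open. For an archaeal elongation factor, this is a pattern to check for.

It follows that the deciding evidence should share neither this gene's rates nor its possible transfer history. She should therefore seek the same group in other genes where its members are not unusually slow, and seek shared derived indels in other proteins. She names the group if these corroborate it, and otherwise records it as unresolved by this gene.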